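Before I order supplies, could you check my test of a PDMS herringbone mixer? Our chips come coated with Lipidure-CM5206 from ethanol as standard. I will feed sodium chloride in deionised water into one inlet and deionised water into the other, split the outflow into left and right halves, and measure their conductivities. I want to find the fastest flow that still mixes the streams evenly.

Your standard chips are fine. The solvent would concern me if you were delivering albumin, which can still adsorb to PDMS coated from pure ethanol. For that I would use 0.5 wt% Lipidure in 1:9 (v/v) ethanol/chloroform. Your streams contain only salt and water, so there is no protein to lose.

Calibrate the meter with salt standards at your working temperature, and let each flow settle before collecting. Keep the existing coating, and choose the highest rate at which the two halves agree within your tolerance.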